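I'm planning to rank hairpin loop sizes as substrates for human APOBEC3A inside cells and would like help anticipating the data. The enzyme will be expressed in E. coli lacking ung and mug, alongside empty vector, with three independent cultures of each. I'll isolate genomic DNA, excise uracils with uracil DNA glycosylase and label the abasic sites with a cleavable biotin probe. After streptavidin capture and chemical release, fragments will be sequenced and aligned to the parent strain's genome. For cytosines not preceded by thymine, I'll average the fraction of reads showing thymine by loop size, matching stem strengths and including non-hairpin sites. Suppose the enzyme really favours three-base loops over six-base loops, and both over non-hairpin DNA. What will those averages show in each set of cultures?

Let's follow one deaminated cytosine through the protocol. Counting thymines works naturally on DNA with intact bases, where a polymerase copies uracil as thymine. Our material differs because we remove the uracil and leave a probe remnant on the sugar. We therefore rely on the library polymerase crossing that site and inserting adenine. Polymerases that bypass abasic sites generally do favour adenine, so the site still reads as thymine. Stalling costs yield, and a stringent proofreading enzyme could cost a lot, so we want a lesion-tolerant one. However, the hairpin must unfold to be copied, giving little reason for bypass to reverse the loop ranking. Deaminations already fixed as mutations also read as thymine.

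Could hairpins give a signal without APOBEC3A? Exposed cytosines deaminate faster spontaneously, and the probe also captures pre-existing abasic sites. But these hairpins form only transiently, and spontaneous deamination is very slow beside an expressed deaminase. Uracil incorporated in place of thymine adds captured fragments without changing cytosine calls. Capture or coverage bias mostly changes read numbers, which our fraction largely corrects for. To mislead us, background would have to rival the enzyme's signal and track loop size, which is unlikely and would show in the empty vector.

Does excluding TC leave enough signal? APOBEC3A prefers a preceding thymine, but a favourable hairpin can compensate substantially, especially with the cytosine at the loop's 3′ end. Averaging over other loop positions will dilute the contrast, but should preserve it.

So we expect the APOBEC3A cultures to show the highest average thymine fraction at three-base loops, a lower one at six-base loops, and the lowest, near background, at non-hairpin sites. Empty-vector cultures should be low and roughly flat across all three. The fractions will be small, and after enrichment they give relative preferences rather than absolute deamination rates.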